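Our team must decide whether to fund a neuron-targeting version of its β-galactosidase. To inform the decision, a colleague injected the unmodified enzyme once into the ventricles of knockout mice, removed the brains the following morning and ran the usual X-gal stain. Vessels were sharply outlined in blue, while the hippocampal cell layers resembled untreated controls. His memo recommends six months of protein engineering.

These slides cannot justify the redesign, because the brains were taken too soon. Enzyme spreads through the brain within a day, but hippocampal neurons take about two days to stain, so blue vessels alone are compatible with successful delivery. Repeat the same dose and collect at 48 hours. Since the evidence for that timing is slim, add a group at 72 to 96 hours. Assess neurons apart from vessels, against wild-type and untreated knockout controls. Reopen the engineering proposal if neurons remain blank at those later times.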